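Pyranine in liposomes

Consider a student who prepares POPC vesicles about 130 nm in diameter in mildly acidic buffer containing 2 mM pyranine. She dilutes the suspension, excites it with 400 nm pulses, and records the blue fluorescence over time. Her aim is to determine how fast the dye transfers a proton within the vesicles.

Such decays arise from all the protonated dye, most of which lies outside the vesicles and transfers at about 9 ns⁻¹. This masks the trapped population, which can be roughly half as fast, probably through membrane interaction. Gel-filter, measure promptly, and fit the initial decay with the instrument response, letting the rate float from 5 ns⁻¹. That figure is tentative, so verify the slowdown against free dye in identical buffer. A bulk-like result calls for checking leakage and filtration. Slowed dye still does not report surface transfer as a tethered probe does.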